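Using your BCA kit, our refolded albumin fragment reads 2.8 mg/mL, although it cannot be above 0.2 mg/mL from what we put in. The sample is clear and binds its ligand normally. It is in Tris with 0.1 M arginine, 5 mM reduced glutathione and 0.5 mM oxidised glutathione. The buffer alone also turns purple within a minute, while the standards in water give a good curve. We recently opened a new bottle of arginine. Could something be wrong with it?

Your arginine is very unlikely to be at fault. The high reading comes from the 5 mM reduced glutathione, which reduces copper in the BCA reagent just as protein does. That explains the purple buffer, and your good standard curve and normal binding suggest that both kit and protein are fine. To confirm, test the buffer made without glutathione, which should stay nearly green.

Subtracting a blank is unreliable with this much background, so use one of these instead:

- A Bradford assay is my first choice, as it tolerates glutathione. Use the low-range format with BSA standards in your refolding buffer.
- To stay with BCA, exchange the sample into PBS or Tris using two successive spin desalting columns or thorough dialysis. Process a buffer blank alongside to check removal.
- Absorbance at 280 nm works with a matched blank and the fragment's calculated extinction coefficient, but the signal will be weak, especially if it lacks tryptophan.

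Dilution will not help, because the protein signal falls along with the interference. Whichever method you choose, spin the sample for ten minutes at top speed in a microfuge so that you measure only soluble protein, and recalculate any binding results that relied on the 2.8 mg/mL figure.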